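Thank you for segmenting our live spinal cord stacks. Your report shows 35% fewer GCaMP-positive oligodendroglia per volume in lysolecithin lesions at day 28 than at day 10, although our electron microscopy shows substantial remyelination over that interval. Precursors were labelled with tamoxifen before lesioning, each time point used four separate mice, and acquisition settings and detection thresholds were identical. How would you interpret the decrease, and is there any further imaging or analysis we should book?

My best guess is that labelled cells become harder to detect as they mature. Native GCaMP3 fluorescence can fade until myelinating cells are missed in cortex, though this may not hold for spinal cord or other variants. Resting GCaMP is also dim, mature oligodendrocytes are quieter, and new myelin scatters light, so identical thresholds can miss more cells at day 28. A real decline is also plausible, because surplus recruited cells die during repair. Either fits your remyelination.

Before booking more live imaging, compare intensities at matched depths and check whether lowering the threshold narrows the gap. Check lesion volumes too, since these affect density.

I would book one confocal session on fixed tissue from both time points, stained for GFP, which amplifies weak GCaMP regardless of calcium, plus PDGFRα and CC1. Pair GFP with MBP on adjacent sections to identify labelled sheaths, since CC1 also marks premyelinating cells. Count blind, treating each mouse as one replicate. Similar GFP-positive densities would indicate missed cells, whereas a persisting deficit supports a real decrease.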